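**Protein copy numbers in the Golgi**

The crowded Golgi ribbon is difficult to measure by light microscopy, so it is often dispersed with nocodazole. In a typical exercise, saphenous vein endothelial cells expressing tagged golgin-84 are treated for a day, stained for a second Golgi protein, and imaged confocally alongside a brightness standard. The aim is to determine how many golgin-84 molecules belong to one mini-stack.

The usual approach divides total molecules by the number of fluorescent objects, which wrongly assumes that dispersal always yields single stacks. In endothelial cells, expect that around half the objects may be dimers. At about 1.2 μm long, these pass loose size filters and raise the apparent content per stack by roughly half.

The proper divisor is the total number of stacks. Outline objects in the second protein's channel without separating touching pairs, and measure their lengths, L, after correcting for blur. Determine the unit length, l, by electron microscopy where possible, or provisionally take 0.6 μm. Score each object as n = max(1, round(L/l)), then compute Σ molecules / Σ n for each cell. For example, objects measuring 0.5, 0.7, 1.1 and 1.3 μm represent six stacks, so their combined content is divided by six.

Pairing may not occur in every system, and published observations are mixed. Always state the dimer fraction actually found, compare the result with an estimate from monomers alone, and examine some presumed dimers at higher resolution.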